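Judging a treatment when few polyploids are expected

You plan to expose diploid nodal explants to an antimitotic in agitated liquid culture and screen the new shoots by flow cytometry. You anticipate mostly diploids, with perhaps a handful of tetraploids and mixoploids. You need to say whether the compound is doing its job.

Risk: A handful of polyploids does not establish activity. They occur in one Escallonia rosea accession after shaking in medium with solvent but no antimitotic. Rates for other material aren't established, so measure yours.

Action: Before treating, randomly divide one stock between drug and solvent-only groups, each spread over several vessels. Keep solvent concentration, agitation and exposure time equal. Set up enough spares to finish with roughly 60 living controls. Analyse one shoot from every surviving node. For tetraploids, and then for mixoploids, take the treated percentage minus the control percentage and find its confidence interval.

If controls contain polyploids: Use the difference as your estimate. Their presence doesn't tell you what produced them.

If all 60 are diploid: Background is probably below 5%, which still leaves room for it to explain a very low yield.

If all doses perform alike: The response may have plateaued, so compare them with the drug-free group.

Decision: Count the compound as effective only when yield clearly exceeds the control or clearly increases with concentration.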